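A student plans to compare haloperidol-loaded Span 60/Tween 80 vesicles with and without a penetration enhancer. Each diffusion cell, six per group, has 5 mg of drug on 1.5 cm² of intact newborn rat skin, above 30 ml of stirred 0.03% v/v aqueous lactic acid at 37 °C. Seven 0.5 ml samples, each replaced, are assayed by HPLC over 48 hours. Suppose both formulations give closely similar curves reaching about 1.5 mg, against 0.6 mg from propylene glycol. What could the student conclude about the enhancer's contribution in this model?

A diffusion cell measures passage through skin provided the receiving fluid stays well below saturation. Haloperidol is poorly soluble in water, so a shared solubility ceiling could in principle make two formulations look alike. However, it is a weak base that dissolves as its lactate salt. The 0.03% lactic acid is roughly 3 to 4 mM, enough to dissolve on the order of 1 mg/ml. The 1.5 mg delivered into 30 ml gives only 0.05 mg/ml, or 0.13 mM, roughly a twentieth of that capacity. Sink conditions therefore hold, and a better formulation had room to deliver more, with about 70% of the dose yet to cross.

The student can conclude that the enhancer made no detectable additional contribution to permeation from these vesicles through newborn rat skin over 48 hours. Both formulations delivered about 2.5 times as much as propylene glycol, so that advantage belongs to the vesicle formulation itself. A confidence interval for the difference between the two groups would show how large an effect could have gone unnoticed.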